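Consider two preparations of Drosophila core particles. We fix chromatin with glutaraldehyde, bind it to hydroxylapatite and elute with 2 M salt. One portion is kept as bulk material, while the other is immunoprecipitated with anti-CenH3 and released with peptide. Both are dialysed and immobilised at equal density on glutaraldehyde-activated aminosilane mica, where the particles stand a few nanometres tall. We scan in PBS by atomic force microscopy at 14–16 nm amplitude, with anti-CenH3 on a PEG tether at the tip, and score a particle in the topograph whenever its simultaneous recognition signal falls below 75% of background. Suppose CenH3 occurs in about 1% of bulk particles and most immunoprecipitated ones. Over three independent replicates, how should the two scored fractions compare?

Recognition arises when the tethered antibody binds its epitope and the stretched PEG restrains the top of the cantilever's swing, while height is read from the bottom. A particle does not score simply by standing above the mica, because the antibody must hold on firmly enough to pull the signal below 75% of background. We might wonder whether it could stick to any core particle, but weak contacts in physiological salt should seldom sustain that pull. Moreover, both preparations have the same fixation, surface and density, and similar heights, so general stickiness would add a similar background to each. To erase the difference, it would have to mark most ordinary particles, which would be obvious in the bulk sample.

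We therefore expect a much higher scored fraction in the immunoprecipitated material in all three replicates. Bulk should score around 1%, or a few percent with occasional false events. The immunoprecipitate should score tens of times higher, probably a majority, though somewhat below its true CenH3 content because some epitopes will be inaccessible.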